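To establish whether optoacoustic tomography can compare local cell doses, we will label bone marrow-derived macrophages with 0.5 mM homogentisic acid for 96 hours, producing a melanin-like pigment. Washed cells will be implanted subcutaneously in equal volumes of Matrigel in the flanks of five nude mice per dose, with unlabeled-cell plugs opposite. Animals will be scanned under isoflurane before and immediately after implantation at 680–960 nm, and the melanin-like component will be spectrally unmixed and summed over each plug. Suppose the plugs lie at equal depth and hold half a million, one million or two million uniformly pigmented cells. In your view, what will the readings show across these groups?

The pigment forms during culture, and washing removes whatever is free, leaving an equal load per cell. Some cells remain in the syringe, but that should be a similar fraction at each dose. The Matrigel then holds them in place, and immediate scanning leaves no time for meaningful migration, division or clearance. Pigment from cells damaged during injection stays in the plug and still absorbs.

Light next crosses equal depths of tissue, so its attenuation is shared. Pigment near the surface could shade deeper cells, but flattening the dose response would require a nearly opaque plug. Cells occupy roughly a few percent of a typical plug, and this pigment absorbs modestly in the near infrared, so only mild compression is likely.

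Finally, unmixing could assign some blood or tissue signal to the smooth melanin-like spectrum. That would matter most at the lowest dose, and the preimplantation scans and unlabeled plugs measure this background.

The summed readings should therefore rise with cell number, at roughly 1:2:4 after background subtraction, with the highest dose perhaps slightly below proportional and unlabeled plugs near baseline. Under these matched conditions, the method should compare local cell doses well.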